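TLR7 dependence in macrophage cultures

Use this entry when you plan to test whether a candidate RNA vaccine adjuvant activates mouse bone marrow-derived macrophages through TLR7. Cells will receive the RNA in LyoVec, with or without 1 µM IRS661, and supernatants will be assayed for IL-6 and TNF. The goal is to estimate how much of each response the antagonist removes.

The natural first choice of control is the familiar "inactive" 15-mer. In mouse marrow pDC cultures, however, 1 µM induces IL-6 and some IFN-α and heightens IL-6 responses to polyU or virus. Macrophages may or may not do likewise, so qualify the control first.

1. Obtain a fully phosphorothioated IRS661 scramble and use it at the inhibitor's concentration. This matches length, composition and backbone, although it does not prove inactivity.
2. Plate vehicle, 15-mer and scramble, each with and without adjuvant RNA. An agonist can conceal a control's activity, as happens with IFN-α in pDC cultures.
3. Put LyoVec in the RNA-free wells too, so that the oligos meet the same delivery conditions throughout.
4. Measure IL-6, IFN-α and TNF at 24 hours, because passing on one cytokine does not clear the others.
5. Replace a control that stimulates, since it inflates apparent blockade. If it inhibits, which hides blockade, replace it or retest with both it and IRS661 at a lower dose.
6. Proceed with the scramble only when every readout agrees with vehicle, both with and without RNA.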